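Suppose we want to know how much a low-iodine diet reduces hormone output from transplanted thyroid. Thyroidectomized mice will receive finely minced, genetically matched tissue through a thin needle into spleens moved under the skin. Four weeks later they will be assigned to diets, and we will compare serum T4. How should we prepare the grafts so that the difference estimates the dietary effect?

Assume graft output equals surviving follicles times output per follicle. The dietary difference then approaches zero as survival does, whatever the diet's real effect.

Here, 0.2 mm pieces injected through fine needles vanish within a month, while 0.5–0.7 mm pieces through wider needles persist. Either size or delivery could explain this. Your plan therefore risks a false negative.

Because laboratories' results differ, inject equal masses of 0.2 and 0.7 mm pieces through 20G, checking delivery on day one and follicles at four weeks. Build the diet study on 0.7 mm pieces and 20G.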